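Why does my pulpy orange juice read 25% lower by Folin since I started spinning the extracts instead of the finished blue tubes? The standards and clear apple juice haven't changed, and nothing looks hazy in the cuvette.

You're most likely spinning out phenolics that used to react. Orange pulp carries poorly soluble hesperidin, which dissolves once the carbonate makes the mixture alkaline. Previously it contributed colour before you removed the solids. Standards and clear apple juice have no pulp to lose.

- To confirm it, split one extract and run both spin orders. Also assay the pellet, resuspended to its original volume, spinning before reading. It should roughly account for the gap.
- To include the pulp and keep continuity with earlier results, return to the old order: resuspend the extract, react it cloudy and spin just before reading. Label the recent values as soluble phenolics. Avoid a fixed correction, since the loss varies between samples.
- Alternatively, for a whole-juice value, extract the pellet twice with 1:1 DMSO and methanol, using about 1 mL per mL of juice and ten minutes' sonication. Pool with the first extract and match the solvent in your standards.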